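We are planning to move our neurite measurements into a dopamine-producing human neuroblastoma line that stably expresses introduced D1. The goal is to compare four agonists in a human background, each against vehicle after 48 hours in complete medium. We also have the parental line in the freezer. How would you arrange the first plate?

Check the baseline first. In NS-1 cells, a PC12 subclone, homemade dopamine activates introduced human D1 and drives outgrowth, which reserpine inhibits by depleting that dopamine. If your line behaves similarly, its vehicle wells will already be stimulated.

Compare parental cells at 48 hours with D1 cells given vehicle, the antagonist SCH-23390, reserpine, the agonist SKF81297, or reserpine plus SKF81297, each drug at 10 µM. Keep ordinary medium if baselines match and the agonist works. If reserpine lowers a raised baseline and SKF81297 restores growth, test your agonists in reserpine against reserpine alone.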